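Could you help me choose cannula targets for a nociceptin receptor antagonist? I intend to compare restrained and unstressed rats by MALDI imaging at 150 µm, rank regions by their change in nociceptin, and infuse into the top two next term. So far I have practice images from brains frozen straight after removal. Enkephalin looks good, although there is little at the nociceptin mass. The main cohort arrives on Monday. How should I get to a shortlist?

Brain peptidases survive freezing, so images from snap-frozen tissue show only what escaped digestion. Losses differ between regions and can remove nociceptin entirely, which would misdirect your cannulas.

Build the shortlist from brains heated while fresh. At one consistent interval, no later than a minute after decapitation, start each in the evacuated holder of a 95 °C conductive stabilizer. Let the structure-preserving program finish, then freeze and store at −80 °C. Minor distortion will leave your regions recognizable at 150 µm. Confirm that nociceptin is now detectable, then rank the stress-related differences.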